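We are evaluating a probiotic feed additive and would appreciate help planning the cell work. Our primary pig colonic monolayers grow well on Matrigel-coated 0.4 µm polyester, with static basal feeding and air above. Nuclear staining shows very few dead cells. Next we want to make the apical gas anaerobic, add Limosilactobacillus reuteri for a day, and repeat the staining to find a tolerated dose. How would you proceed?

Most people would simply dose the existing cultures. However, human colonic sheets on that support can disintegrate under anaerobic conditions even with probiotics, so you could mistake support failure for a dose limit. Larger pores alone prevent confluence. Use 8 µm polyester with an anchored collagen film.

Give the membrane 5 minutes of plasma and an hour in 5% aqueous 3-aminopropyltriethoxysilane. Wash, treat with 1% glutaraldehyde for 30 minutes, and air-dry. Cast 200 µL of neutralized collagen I at 1 mg/mL in a 12 mm mold, allowing 30 minutes at 37 °C. Unmold and dry for at least 5 hours at 40 °C. After three water rinses, tape it to an oxygen-impermeable insert, disinfect with 70% ethanol, dry, rinse with PBS, and apply 1% Matrigel.

Culture for six days submerged and four in air, then seal the top anaerobically and return it to your normal incubator.

The evidence is narrow and may not transfer to pigs, so take both supports through the full exposure first. Measure coverage across each entire membrane, since your stain cannot count cells that have fallen off.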